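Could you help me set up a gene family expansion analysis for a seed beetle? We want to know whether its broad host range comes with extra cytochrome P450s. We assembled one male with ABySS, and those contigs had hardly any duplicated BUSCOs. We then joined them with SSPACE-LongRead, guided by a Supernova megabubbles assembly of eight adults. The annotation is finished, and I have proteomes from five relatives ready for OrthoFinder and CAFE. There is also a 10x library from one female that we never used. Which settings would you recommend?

Rebuild the reference before counting genes. Megabubbles output contains both haplotypes of phased regions, and scaffolding with it can install alleles as separate loci, however clean your ABySS contigs were. Pooling probably adds to this. I would expect many or most complete BUSCOs to be falsely duplicated, and CAFE would interpret the extra P450 alleles as gains.

1. Assemble the lone female with Supernova, export with `--style=pseudohap2`, and take only one of the two files. Re-exporting the eight adults is an untested remedy.

2. Check that file for leftover allelic copies. Look for duplicated BUSCOs, stretches at half the usual read depth, and a length above the k-mer estimate from her reads, ignoring scaffolds under 250 bp. If these indicate haplotigs, run Purge Haplotigs and check again, including completeness.

3. Use the checked sequence as your reference or your new guide. Run BUSCO on every old and new input and intermediate to see where copies enter.

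4. Test the old duplicates. Label each BUSCO as single-copy or duplicated in the old scaffolds, map raw reads to the nonredundant assembly, and calculate each gene's mean depth there, with and without alignments of mapping quality zero. Divide the duplicated group's median by the single-copy group's. About one indicates artifacts, while about two supports real copies collapsed in the smaller assembly. Compare the distributions with a one-sided Kolmogorov-Smirnov test.

5. If your beetle is XY, confirm the test's sensitivity. X-linked genes should have half the autosomal depth in the male and equal depth in the female.

6. Reannotate, keep one isoform per locus, and run BUSCO on the proteins, since genome mode can understate the duplication that reaches an annotation.

Then run OrthoFinder and CAFE on the new gene set, retaining the P450 duplicates that read depth supports.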